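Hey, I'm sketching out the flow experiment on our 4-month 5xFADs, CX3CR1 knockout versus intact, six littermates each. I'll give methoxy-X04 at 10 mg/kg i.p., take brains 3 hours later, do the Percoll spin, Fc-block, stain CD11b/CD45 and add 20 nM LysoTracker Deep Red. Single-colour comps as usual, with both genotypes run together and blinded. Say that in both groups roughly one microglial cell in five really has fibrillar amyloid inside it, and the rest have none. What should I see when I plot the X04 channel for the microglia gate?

Methoxy-X04 is a small, lipophilic Congo red derivative that crosses the blood-brain barrier and cell membranes and binds the β-sheet structure of fibrillar amyloid. Three hours is enough for labelling and for much of the free dye to clear, and bound dye stays with the fibrils through the prep. Amyloid-containing microglia therefore fluoresce in the violet-excited blue channel, around 450 nm.

If your knockout is the GFP knock-in, you might wonder about extra signal in that group, but GFP emits very little at 450 nm and ordinary compensation handles it. LysoTracker Deep Red is spectrally far away.

So in the CD11b-positive, CD45-low-to-intermediate gate, you should see a main negative peak holding about 80% of cells and a brighter X04-positive population of about 20%. The positives will be fairly broad, because cells carry different amounts, and will tend to have somewhat higher CD45. Set the boundary using microglia from an injected mouse without the 5xFAD transgenes. Both genotypes should give about one in five, with ordinary scatter between mice.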